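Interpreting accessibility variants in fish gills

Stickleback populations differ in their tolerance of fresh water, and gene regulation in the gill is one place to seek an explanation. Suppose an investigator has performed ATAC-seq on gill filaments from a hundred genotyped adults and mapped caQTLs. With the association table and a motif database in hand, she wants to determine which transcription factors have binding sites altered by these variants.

Group the regions by the cell type in which they are open, and compare caQTLs with control SNPs inside each group. Single-cell ATAC data from adult gill supply the groups and need not come from the mapped fish. Controls are tested SNPs without an association. They must share the group, or motifs that are merely common in it will appear preferentially disrupted.

The reason for dividing is dilution. Ionocytes, for example, are one of several gill cell types, and their specific factors govern a small share of peaks. A tissue-wide comparison mixes these with many unrelated caQTLs and unused motif matches.

In each group, score both alleles and classify SNPs as altering a motif or not, trying cutoffs around an absolute difference of 2 as the scale permits. Test this classification against caQTL status with Fisher's exact test, and adjust for all motifs and groups together.

Retain the tissue-wide test to detect broad regulators and to measure the improvement, which has not been widely evaluated. Neither analysis recovers caQTLs missed in bulk or establishes causality.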